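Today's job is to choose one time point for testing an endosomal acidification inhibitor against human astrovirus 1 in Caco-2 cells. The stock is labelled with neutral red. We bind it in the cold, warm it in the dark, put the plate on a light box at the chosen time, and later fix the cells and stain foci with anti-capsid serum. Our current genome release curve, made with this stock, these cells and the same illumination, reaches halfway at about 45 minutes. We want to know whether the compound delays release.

The usual choice is to sample at the genome release half-time, and its weakness is that this time may not carry over to a different stopping procedure. That matters when neutralizing antibody is put on living cells. Astrovirus can take around two hours to half-escape serum, so an interval based on release could leave the controls short of foci.

Here, though, light does the stopping. Our serum touches the cells only after fixation, when it cannot affect entry. Illumination inactivates virus whose genome is still packaged with the dye, and our curve was made by exactly that procedure. I can use 45 minutes as it stands.

1. I will prepare compound and vehicle wells on matched plates, so that each treatment has an illuminated set and a set kept dark. All handling of labelled virus will be under dim safelight.
2. I will bind virus in the cold and wash away the unbound inoculum.
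3. I will illuminate one control plate before warming, as we routinely do. It should give very few foci, confirming that the stock remains light sensitive.
4. I will warm the test plates for 45 minutes, then illuminate the designated set using our established lamp distance, duration and temperature.
5. I will finish the incubation, fix, stain and count all plates alike.
6. For each treatment, I will divide illuminated foci by its own dark foci. This accounts for effects on infection that are common to both plates.

The vehicle fraction should land near one half, which leaves plenty of room to see a fall. A clearly smaller fraction with compound would indicate delayed genome release, provided the monolayers are healthy and its dark wells have enough foci to count. No additional timing pilot is needed, so I will book the light box and seed the plates.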